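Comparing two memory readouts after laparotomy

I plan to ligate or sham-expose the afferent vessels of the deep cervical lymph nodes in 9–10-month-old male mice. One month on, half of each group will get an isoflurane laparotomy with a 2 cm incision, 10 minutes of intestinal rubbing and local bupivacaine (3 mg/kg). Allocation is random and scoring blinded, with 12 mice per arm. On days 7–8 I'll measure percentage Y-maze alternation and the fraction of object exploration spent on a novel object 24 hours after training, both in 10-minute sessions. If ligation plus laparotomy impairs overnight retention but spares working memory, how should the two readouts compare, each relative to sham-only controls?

Both scores begin as voluntary exploration, so I would first ask what happens if the operated mice move less. In the Y-maze, movement becomes a sequence of arm entries, and alternating triplets are divided by total entries minus two. In the object test, movement becomes investigation time, and novel-object time is divided by time at both objects. Overall activity largely drops out of each ratio. To distort them, mice would need to make very few entries or barely inspect the objects. That is unlikely in 10-minute sessions a week after laparotomy and five weeks after neck surgery, when the anaesthetics have long cleared and acute pain has largely subsided.

The object score also leaves out what happened during training. A mouse that scarcely sampled the objects would have little to retain and would look forgetful the next day. This too would take a substantial loss of exploration, which your training times would reveal. Given adequate sampling, object information must survive for 24 hours, whereas alternation needs only a record of the last few arm visits, held for seconds to minutes.

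Under your hypothesis, the ligation-plus-laparotomy mice should therefore show a lower novel-object fraction than sham-only controls, with similar alternation. As rough figures, the fraction might fall from 0.65–0.70 towards the chance value of 0.50, while both groups alternate at around 60–70%. Comparable arm entries and exploration times would support the memory interpretation, and your single-procedure arms will show whether either operation produces the deficit alone.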